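A dish of stem-cell-derived pancreatic progenitors can have half its cells positive for both standard identity markers and still produce almost no insulin-making cells. The marked cells may carry intestinal gene activity too, possibly from altered patterning. A protocol is therefore approved on its final yield.

The general difficulty is that a sign shared by successes and failures cannot separate them. Counting everything that shows it inflates the success rate.

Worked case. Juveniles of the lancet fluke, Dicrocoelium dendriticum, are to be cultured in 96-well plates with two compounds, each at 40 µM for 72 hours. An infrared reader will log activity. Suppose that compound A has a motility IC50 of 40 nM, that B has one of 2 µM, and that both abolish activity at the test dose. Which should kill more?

Zero activity corresponds to the identity markers, since both dead and paralysed animals display it. Taking it for death could overrate either compound, and preferring A for its potency could discard the better killer.

No winner can be predicted. In Fasciola hepatica, juveniles can survive days of total immobility at about a thousand times niclosamide's motility IC50. Triclabendazole is far weaker against movement, yet lethal at 40 µM. Thus neither completeness nor potency of immobilisation estimates killing, and the lancet fluke needs checking for the same gap.

Report both IC50 values as motility inhibition. Immediately after the last reading, wash three times in warm PBS. Start with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness, validating with live and killed controls. Compare the compounds by their red-only counts, listing ambiguous animals separately.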